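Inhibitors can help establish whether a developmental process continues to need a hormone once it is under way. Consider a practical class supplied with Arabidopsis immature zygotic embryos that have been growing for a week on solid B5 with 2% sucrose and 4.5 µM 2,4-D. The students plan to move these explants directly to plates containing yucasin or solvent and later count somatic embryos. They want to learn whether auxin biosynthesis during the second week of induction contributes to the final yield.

The age of the culture at first exposure decides whether this plan needs changing. Embryos laid on yucasin immediately after dissection can all die, and their failure to form somatic embryos is then easily mistaken for a developmental block. Such material is given one day without inhibitor first. The evidence for this hazard comes from only one laboratory, and it concerns freshly isolated tissue. The class's explants have already grown for seven days, so an additional recovery day would serve no purpose. The ordinary comparison can go ahead.

1. Prepare the same induction medium with 50, 100 and 150 µM yucasin, along with a control, keeping DMSO at 0.1% throughout. This range is appropriate because 10–20 µM is generally too little to reduce yield on 2,4-D.
2. Assign explants at random to several plates per treatment, and transfer them at once. Controls also go onto fresh plates, so that every group receives the same handling and new nutrients.
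3. Note growth and survival during the week, as in any inhibitor experiment.
4. On day 14, counted from dissection, move all explants to half-strength MS with 1% sucrose and no 2,4-D.
5. Count somatic embryos one week later. Divide each plate's total by its number of explants, and compare treatments using plates as replicates.
6. If yield falls, check specificity with a second biosynthesis inhibitor, L-kynurenine, and by supplying IAA alongside yucasin. Titrate both for these cultures.

A lower yield that is reproduced by the second inhibitor and relieved by IAA supports a continuing need for auxin biosynthesis. The conclusion applies to the period of treatment. Because the first signs of new embryo identity normally appear on days 6–7, this experiment does not test how that identity is first acquired.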